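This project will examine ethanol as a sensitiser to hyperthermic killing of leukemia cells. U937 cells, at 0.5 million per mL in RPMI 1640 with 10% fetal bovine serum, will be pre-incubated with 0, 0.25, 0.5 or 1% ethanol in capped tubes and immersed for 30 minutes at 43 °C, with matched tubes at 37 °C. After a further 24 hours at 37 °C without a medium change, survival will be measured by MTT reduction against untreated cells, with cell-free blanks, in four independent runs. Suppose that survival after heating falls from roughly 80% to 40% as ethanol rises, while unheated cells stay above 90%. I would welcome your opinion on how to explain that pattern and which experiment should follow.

Independent effects of heat and ethanol would leave at least 0.8 × 0.9, or 72%, of the control signal. The observed 40% therefore indicates an interaction, whose meaning depends on what happens between dosing and reading.

Ethanol, about 170 mM at 1%, enters cells rapidly and is largely retained by capped tubes. Without a medium change it also remains during recovery, so it could increase the initial injury or hinder repair. Either would be sensitisation, but the timing is unresolved.

The cells then die, pause or divide, and those remaining reduce MTT to formazan. Arrest or depressed metabolism could therefore resemble killing. With a doubling time of roughly a day or longer, complete arrest would leave about 50–60% of the control signal. Reaching 40% without death would require both a full day's arrest and less reduction per cell. Some contribution is likely, so 40% is not an exact survival fraction, but a wholly nonlethal explanation is less plausible in cells as prone to apoptosis as U937.

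The likeliest explanation is that ethanol sensitises the cells to heat killing, by destabilising proteins and membranes so that a mostly tolerated exposure crosses the threshold for apoptosis. The next experiment should repeat the same conditions with annexin V/propidium iodide staining and absolute cell counts at about 6, 12 and 24 hours, with and without a pan-caspase inhibitor. Arms with ethanol removed immediately after heating, or added only afterwards, would establish when it acts.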